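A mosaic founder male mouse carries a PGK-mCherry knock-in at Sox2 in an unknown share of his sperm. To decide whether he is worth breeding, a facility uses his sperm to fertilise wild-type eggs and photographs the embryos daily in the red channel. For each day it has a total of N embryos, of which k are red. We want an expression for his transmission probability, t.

Choose the counting day from the host gene's strong zygotic onset, because PGK reporters can follow it: around eight cells at Pou5f1, but blastocysts at Sox2. An embryo looks red only if it inherits the cassette, with probability t, and is then detectable, with probability d. Thus k/N ≈ t × d, giving t ≈ k/(Nd). Before onset, d is near zero, so even a good founder appears not to transmit. Use day 4.5, when d should approach one. This timing rests on limited evidence, so check d by genotyping imaged embryos.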